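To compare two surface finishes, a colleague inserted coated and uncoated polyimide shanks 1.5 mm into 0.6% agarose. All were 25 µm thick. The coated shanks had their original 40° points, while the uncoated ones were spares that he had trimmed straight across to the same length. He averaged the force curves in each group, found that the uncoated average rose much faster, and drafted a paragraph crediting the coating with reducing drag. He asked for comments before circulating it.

The conclusion is premature because trimming changed the tips. A thin point generally opens a straight crack with little further increase in force. A square end tends to generate conical cracks while compressing the gel, and its slope can be steeper by a factor of tens or more. That alone could explain the difference. A slippery surface can also reduce force severalfold, so the coating remains a plausible contributor.

He should repeat the comparison with identical points on both finishes. Every insertion should be filmed with a crack stain, such as DiI in ethanol at 2 mg/mL, because the coating might itself affect fracture. He should sort trials into straight, conical and switching groups, fit each post-puncture slope, and only then average. He should also measure the force needed to pull each shank out.

If coated shanks show lower slopes and easier withdrawal with the same crack shape, reduced friction is a defensible claim. These tip effects have not held uniformly across laboratories, so he should image a few trimmed spares as well.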